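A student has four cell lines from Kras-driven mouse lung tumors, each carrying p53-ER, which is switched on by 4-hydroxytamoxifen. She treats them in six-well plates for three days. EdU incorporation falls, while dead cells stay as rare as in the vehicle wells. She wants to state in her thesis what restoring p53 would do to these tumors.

**Can she conclude that the tumors would only arrest?**

No. Such cells can merely arrest on plastic, yet both arrest and undergo apoptosis in 3D Matrigel and in mice.

**What should she do?**

She should grow colonies in Matrigel for 48 hours, then give drug or vehicle for 72 hours, with monolayers alongside. Apoptosis requires both dead / (live + dead), counted in intact gels, and cleaved caspase-3 to exceed vehicle.

**Does format always matter?**

Not necessarily. Evidence is narrow and labs disagree, so she should compare formats in each line.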